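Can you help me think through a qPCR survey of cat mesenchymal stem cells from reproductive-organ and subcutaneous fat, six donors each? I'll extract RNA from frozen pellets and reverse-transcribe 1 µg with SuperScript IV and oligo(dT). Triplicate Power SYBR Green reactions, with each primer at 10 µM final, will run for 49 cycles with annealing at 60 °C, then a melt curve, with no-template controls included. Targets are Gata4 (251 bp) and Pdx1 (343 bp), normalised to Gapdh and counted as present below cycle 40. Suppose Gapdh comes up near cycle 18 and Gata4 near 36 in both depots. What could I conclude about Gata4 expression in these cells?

SYBR Green reports any double-stranded DNA, so the method relies on the intended product outcompeting side reactions. That works for abundant templates with primers at roughly 0.1 to 0.5 µM. Here the primers are 20 to 100 times more concentrated and the target is scarce or absent. Primer dimers could easily cross threshold by cycle 36, and would do so similarly in both depots. Clean Gapdh amplification offers no reassurance, because abundant template wins that competition.

Cycle 36 also corresponds to roughly a few copies, so trace genomic DNA could suffice if the primers can amplify it. No DNase step is described, and no-template controls cannot detect that source. Even a genuine signal would be roughly 260,000-fold below Gapdh, assuming similar efficiencies.

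The result therefore supports only that Gata4 is absent or extremely low. It does not establish expression, despite passing the cycle 40 cutoff, and primer artefact is the leading explanation. The melt curves and no-template wells should be checked against a true Gata4 product, such as one from cat heart. Repeat with about 0.3 µM intron-spanning primers and no-reverse-transcriptase controls, and confirm the 251 bp band by sequencing before reporting even trace expression.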